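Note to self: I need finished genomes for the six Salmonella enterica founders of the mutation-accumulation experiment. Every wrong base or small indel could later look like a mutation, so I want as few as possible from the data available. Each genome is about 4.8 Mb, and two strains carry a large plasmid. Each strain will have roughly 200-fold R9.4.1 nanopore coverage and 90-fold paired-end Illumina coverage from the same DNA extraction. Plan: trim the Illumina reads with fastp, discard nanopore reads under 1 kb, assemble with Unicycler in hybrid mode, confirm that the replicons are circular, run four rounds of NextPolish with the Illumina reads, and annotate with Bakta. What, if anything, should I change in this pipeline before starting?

The error budget is set by how few real mutations you expect. At roughly one or two changes per ten billion bases per generation, a repair-proficient 4.8 Mb genome gains only a handful over several thousand generations. A few dozen reference errors would outnumber the signal in any one line.

Depth is ample, since 90-fold Illumina coverage makes random consensus errors negligible in unique sequence. Using the same extraction removes most concern about differences between cultures. The 1 kb cutoff will not threaten the large plasmids, and neither fastp nor Bakta needs replacing.

That leaves repeats. Salmonella has seven rRNA operons of about 5 kb each, plus insertion sequences and related prophage segments, perhaps 50 to 100 kb altogether. Unicycler starts from a short-read graph and uses long reads mainly to find paths through it, so slightly different copies can inherit a shared consensus. Just one wrong base per few thousand there would leave tens of errors in a perfectly circular assembly.

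Illumina fragments of a few hundred bases cannot be placed reliably inside those repeats. Four rounds of NextPolish therefore revisit the same ambiguity and can overwrite a correct copy with its neighbour's variant. Nanopore reads can settle it: even if only a tenth of your coverage spans an operon with both flanks, that gives twenty reads specific to that copy.

Starting from R9.4.1 reads has its own cost, probably hundreds to a few thousand homopolymer and methylation errors. But around 98% of the genome is unique sequence, where Illumina polishing should remove nearly all of them, and a repeat-aware polisher can fix many of the rest. That balance favours assembling the long reads first.

I would replace Unicycler with a Trycycler consensus of long-read assemblies, followed by Medaka, then one pass each of Polypolish and Pypolca in careful mode instead of NextPolish. Assemble the unmapped Illumina reads to catch missed small plasmids, and run each founder's reads through your eventual mutation caller to flag residual errors. I am fairly confident this will leave fewer mistakes, probably a handful per genome, mainly homopolymers within repeats.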